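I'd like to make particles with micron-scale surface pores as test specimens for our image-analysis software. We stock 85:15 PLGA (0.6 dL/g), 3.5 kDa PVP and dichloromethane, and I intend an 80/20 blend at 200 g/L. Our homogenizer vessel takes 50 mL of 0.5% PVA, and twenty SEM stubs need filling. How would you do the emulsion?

Best answer: You have yet to decide how strongly to drive the step that sets the structure. It is tempting to go all out, but forming and processing steps often have a best intermediate setting, beyond which unwanted effects take over. People who break bacteria with ultrasound to make protein-producing extracts meet this: double the optimal energy and activity drops, possibly because of extra debris.

Your control is the amount of oil relative to water. Keeping dichloromethane under its solubility, around 1–1.5%, sounds ideal for hardening droplets before PVP escapes. It would leave your software looking at submicron pores, possibly because the PVP domains have no time to grow.

The useful range happens to be a little above saturation, and it is narrow. Your blend makes submicron pores at 1%, micron-scale ones at 2–2.5%, and small ones or none from 3%. Inject 1 mL into your 50 mL, homogenize at 10,000–13,000 rpm for a minute, evaporate overnight, freeze-dry and wash out the PVP. The evidence for the window is limited, so inspect one stub first. If pores are fine, compare 0.75, 1, 1.25 and 1.5 mL.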